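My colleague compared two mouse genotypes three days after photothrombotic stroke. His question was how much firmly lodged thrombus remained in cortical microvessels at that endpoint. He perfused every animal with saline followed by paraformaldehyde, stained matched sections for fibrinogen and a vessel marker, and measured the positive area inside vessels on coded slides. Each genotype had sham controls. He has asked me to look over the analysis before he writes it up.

The preparation suits his question, and he should go ahead.

I would be concerned about perfusion if he were trying to establish when coagulation first began. At that stage, coagula may be moving or only loosely attached, and a flush can carry them away. Sections then tend to give a late date, which calls for live imaging or unperfused tissue.

His target, however, is firmly lodged thrombus three days after injury. That is the material perfusion leaves in place. Clearing the blood also improves his measurement, because plasma fibrinogen would otherwise bind the antibody and add background. An extra unperfused cohort is unnecessary.

He should set the staining threshold from the shams and apply it consistently, keeping the slides coded until scoring is complete. He should then average the sections from each mouse and compare genotypes with the animal as the replicate. The result can be reported as established intravascular thrombus burden on day 3, with the difference between genotypes and its confidence interval.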